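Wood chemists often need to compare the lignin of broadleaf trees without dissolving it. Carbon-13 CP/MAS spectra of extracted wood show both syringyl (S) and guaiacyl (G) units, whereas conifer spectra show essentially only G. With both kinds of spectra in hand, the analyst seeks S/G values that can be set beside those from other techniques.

Conifer lignin has a shoulder near 153 ppm despite lacking S. This is probably why subtracting it as a G template erases real S signal, leaving ratios roughly in order but compressed and about halved.

Fit the broadleaf spectra directly, assigning 153 ppm to S and 148.5 and 146.5 ppm to G. Settle positions, widths and shapes on one representative spectrum, then let only amplitudes differ between samples. S/G is the S area over both G areas combined. Agreement with HSQC and pyrolysis usually improves, though not in every laboratory, so confirm it on a few samples.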